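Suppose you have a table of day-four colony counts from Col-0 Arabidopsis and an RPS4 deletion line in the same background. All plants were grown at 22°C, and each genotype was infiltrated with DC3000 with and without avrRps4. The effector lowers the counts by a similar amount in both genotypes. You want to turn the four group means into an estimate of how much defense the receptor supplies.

Counts reflect bacterial growth restrained by whichever defenses are active. Define protection as mean log10 count without effector minus that with it. At temperature T, knockout protection B(T) comes from backups, while wild-type protection W(T) also draws on RPS4. Your estimate is therefore W(T) − B(T). At 22°C, backups including Columbia's SNC1 can bring B close to W, giving zero despite a functional receptor. At 24°C, B can vanish while W persists. Hence, regrow, infect and subtract at 24°C. Labs disagree on this window, so confirm that B falls and W holds.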